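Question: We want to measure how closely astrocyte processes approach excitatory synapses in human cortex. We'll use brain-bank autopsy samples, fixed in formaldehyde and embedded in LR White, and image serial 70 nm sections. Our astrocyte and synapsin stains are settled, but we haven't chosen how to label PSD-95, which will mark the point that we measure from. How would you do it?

Best answer: Most people would worry about blur along the optical axis, but your thin sections take care of that. I'd think about locating a protein by one binding site in tissue that has spent time unfixed. Whatever covers or changes that site makes the protein disappear for that probe alone. On immune cells, for example, surface sugars hide the receptor Siglec-1 from one antibody while hardly affecting another.

For you, the trap is the standard PSD-95 clone, K28/43. It performs well on mouse and surgical cortex, but in autopsy cortex processed like yours its labeling is sparse and essentially nonspecific, possibly through postmortem change to its epitope. You would miss most synapses and measure distances from background specks.

Start with its sibling K28/77, and screen K28/74 and K28/37 alongside, since all three work in autopsy cortex. Titrate on your actual blocks from several donors, because success on blots is a poor guide. Co-label with synapsin and an independent PSD-95 antibody, exclude lipofuscin, and look for puncta spanning at least two sections. Pick the clone that best combines many detected synapses with few stray puncta.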